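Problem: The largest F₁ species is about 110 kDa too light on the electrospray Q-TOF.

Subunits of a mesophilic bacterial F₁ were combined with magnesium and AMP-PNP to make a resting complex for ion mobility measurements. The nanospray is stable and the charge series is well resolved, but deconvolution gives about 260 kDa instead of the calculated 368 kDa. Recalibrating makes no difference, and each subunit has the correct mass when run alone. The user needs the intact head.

The shortfall matches one αβ pair, and AMP-PNP was present while the complex was forming. Together these suggest α₂β₂γε. Entry of the final pair seems to be upset by small differences at the nucleotide site that earlier steps tolerate, so further instrument tuning may never recover the head. This behaviour is thinly documented and not seen uniformly across labs. Confirm it as follows.

1. Reassemble from fresh subunits under five conditions: ADP, ATPγS, ATP, AMP-PNP and no nucleotide. Use three parts α, three parts β and one part γε by moles, with 2 mM nucleotide and 2 mM MgCl₂. Leave for an hour at 4 °C.

2. Predict all three assembly states from M = M(γε) + n[M(α) + M(β)], counting tags, and list each without ε too. Electrospray gives highly charged ions, so locate positive ions at m/z ≈ (M + z)/z, with M in daltons.

3. Spray from ammonium acetate that retains nucleotide and magnesium, using the mildest workable voltages. Adducts will broaden the peaks, but stripping out the additives can dismantle the sample.

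4. Find n = 3 in the ATP reaction first, then lock the settings and determine the maximum n for each remaining reaction. Without that positive control, a missing head is uninterpretable. Strong dimer signals are no substitute.

5. Pass reactions lacking the head through a size-exclusion column to look for complexes lost during ionisation. You can also add δ, which appears to bind only finished rings.

6. Check ATPase activity against F₁ purified intact. Allow for a deficit of around two orders of magnitude or more, an estimate blurred by incomplete assembly.

If ADP or ATPγS restores the full mass, use that preparation for ion mobility. Do not cite the original spectrum as evidence that assembly needs hydrolysis. It could reflect either failed closure or a fragile ring. This diagnosis does not cover AMP-PNP added after assembly, or thermophilic enzymes that form α₃β₃ without nucleotide.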